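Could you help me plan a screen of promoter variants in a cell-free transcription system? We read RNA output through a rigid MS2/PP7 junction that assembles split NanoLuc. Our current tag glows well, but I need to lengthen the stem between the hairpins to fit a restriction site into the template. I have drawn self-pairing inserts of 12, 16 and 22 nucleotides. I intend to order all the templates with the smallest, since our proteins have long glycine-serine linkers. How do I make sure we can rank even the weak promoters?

Hold the order, because the smallest insert is the likeliest to hide your weak promoters.

First, fold each whole tag and count the new base pairs. Your inserts form both sides of the stem, so expect 6, 8 and 11. At 33 degrees per pair, they turn one hairpin by about 198, 264 and 363 degrees. Twelve nucleotides may sound like one turn, but here they point the hairpin almost backward. Your linkers are unlikely to overcome that.

Second, make the 22-nucleotide insert your lead candidate. It restores orientation while adding about 3 nm, at 0.28 nm per pair. Expect it to be dimmer than your current tag.

Third, verify this with one promoter, since the evidence comes from a single scaffold family. Compare inserts from 0 to 24 nucleotides at equal RNA amounts, dividing each reading by that of the reporter without RNA.

Finally, titrate the winner and screen within the range where light rises with RNA. Beyond that range, the reporter halves land on separate transcripts, and strong promoters can look weak.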